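To tell closely related bacteria apart, the program SKA2 searches sequencing reads for small differences, ignoring fragments that occur fewer than five times. This works with abundant data. With less, authentic fragments fail too, and distinct isolates seem nearly identical. A fixed entry requirement tends to sacrifice whatever is real but poorly represented.

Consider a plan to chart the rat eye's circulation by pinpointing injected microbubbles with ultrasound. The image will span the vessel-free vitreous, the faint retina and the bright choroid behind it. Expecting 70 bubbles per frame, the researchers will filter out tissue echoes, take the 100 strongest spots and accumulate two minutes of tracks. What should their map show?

Retinal bubbles are the scarce fragments of this experiment, although they face a contest instead of a pass mark. Choroidal echoes, residual clutter and noise will probably win it, making a healthy retina look starved.

In rabbits, even a cap above the expected count can hide the whole layer. For rats that remains a suspicion, to be tested before blaming blood flow: rerun the same recording uncapped and look for vessels that stand out against the vitreous. Because this also admits spurious spots, measurement requires cleaner input. The researchers should align frames, remove tissue clutter, subtract the standard deviation of vitreous intensity and separate opposing flows. They should then locate bubbles without a restrictive cap, keeping those that persist for at least 10 frames.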